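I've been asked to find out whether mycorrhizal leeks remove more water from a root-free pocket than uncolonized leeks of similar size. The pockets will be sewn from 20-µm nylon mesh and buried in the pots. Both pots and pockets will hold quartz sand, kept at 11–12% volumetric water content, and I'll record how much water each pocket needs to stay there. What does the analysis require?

Could the mesh itself hold water back? In drying loam it does, even with soil packed on both sides, and extra depletion with fungi may then just restore what would have flowed through undivided soil. With loam, I'd dry fungus-free cores with and without mesh to get two baselines.

But these leeks will be in quartz sand at 11–12%, where water crosses this mesh freely. My controls won't be artificially cut off from their pockets, so no correction is needed. I'll total the water replaced per pocket and compare colonized with uncolonized pots directly.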